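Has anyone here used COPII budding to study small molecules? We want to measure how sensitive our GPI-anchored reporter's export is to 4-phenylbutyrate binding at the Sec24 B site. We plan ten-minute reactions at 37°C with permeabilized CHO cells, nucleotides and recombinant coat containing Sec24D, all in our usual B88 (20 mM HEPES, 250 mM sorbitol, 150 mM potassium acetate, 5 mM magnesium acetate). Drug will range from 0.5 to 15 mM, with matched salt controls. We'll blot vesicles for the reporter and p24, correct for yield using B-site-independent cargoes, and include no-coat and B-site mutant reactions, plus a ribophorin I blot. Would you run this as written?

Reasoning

The biological logic looks sound to me. GPI-anchored proteins rely on p24 adaptors, Sec24D is a suitable paralog, and the mutant tests dependence on the B site. No-coat reactions and ribophorin I cover background release and ER fragmentation. Independent cargoes should reveal general inhibition or membrane damage at high drug concentrations, while matched salt handles the counterion.

That leaves the binding chemistry. The B site uses basic residues to recognize carboxylates on export signals, and 4-phenylbutyrate mimics such a signal with a carboxylate and a hydrophobic group. What else in the tube resembles that? B88 supplies 160 mM acetate, counting the magnesium salt. That is about ten times the highest drug concentration and over three hundred times the lowest.

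Acetate lacks the phenyl group and should bind much more weakly. Cargo packaging also generally works in B88, so I doubt it blocks the site outright. But even a dissociation constant around 100 mM would mean substantial occupancy. It could reduce baseline p24 capture and shift the drug curve, so that the measured sensitivity partly reflects the buffer. The salt controls wouldn't reveal this because they all contain the same acetate background, and the mutant wouldn't separate two ligands acting at one site. For ordinary budding this hardly matters, but here the goal is to quantify a weak carboxylate competitor.

I would therefore change the buffer before running the full series. Acetate competition is a chemically plausible risk whose size I don't know. I would replace both acetate salts with chlorides at matched pH and ionic strength, avoiding glutamate because it also carries carboxylates. Since chloride can itself affect budding, I would first compare the two buffers with no drug and one intermediate dose. If normalized packaging and inhibition agree, B88 is fine. Otherwise, I would measure the curve in chloride, provided budding remains adequate.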